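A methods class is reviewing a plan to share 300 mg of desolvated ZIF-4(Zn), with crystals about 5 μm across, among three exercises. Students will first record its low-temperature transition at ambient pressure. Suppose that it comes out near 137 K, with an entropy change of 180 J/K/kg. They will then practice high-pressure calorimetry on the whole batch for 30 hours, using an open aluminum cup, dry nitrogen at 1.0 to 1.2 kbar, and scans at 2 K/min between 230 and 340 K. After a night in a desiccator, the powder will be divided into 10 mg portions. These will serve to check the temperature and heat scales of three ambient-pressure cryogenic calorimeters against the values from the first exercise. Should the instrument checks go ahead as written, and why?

What do the instrument checks require? The powder must still have the transition temperature and heat measured at the start. That heat is 137 K × 180 J/K/kg, or about 24.7 J/g, so a 0.010 g portion gives about 0.25 J, which is ample signal.

Could heat or moisture spoil it in between? I doubt it, since 340 K is far below the temperature at which ZIF-4 amorphizes, and the nitrogen is dry.

Is the pressure harmless, then? If it only squeezed the crystals from outside, I might expect reversible pore closure. But the cup is open, the pores are empty, and nitrogen is small enough to enter. The second exercise therefore amounts to 30 hours of gas loading.

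Wouldn't the gas leave overnight? It might, since nitrogen binds weakly and the crystals are small. However, the windows are narrow, and entry under a kilobar doesn't guarantee quick escape once the framework relaxes. A desiccator removes water without ensuring empty pores, and it would not repair any damage from cycling.

Would a small change matter? The transition is a contraction of those same pores, so residual guests or new defects could shift, broaden or partly suppress it. I infer that risk rather than know it, but nothing in the plan excludes it.

Would three calorimeters expose the problem? They could show a shared discrepancy, but students couldn't tell whether the powder had changed or the first measurement was wrong.

I would therefore not proceed as written. I would set aside three 10 mg portions after the first exercise, keep them sealed and dry, and pressurize only the remainder. Because the transition is hysteretic, the checks should use the original scan rate and direction. I am unsure whether the pressurized powder would recover, but fairly confident that the reserved portions will give a sound comparison between instruments.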